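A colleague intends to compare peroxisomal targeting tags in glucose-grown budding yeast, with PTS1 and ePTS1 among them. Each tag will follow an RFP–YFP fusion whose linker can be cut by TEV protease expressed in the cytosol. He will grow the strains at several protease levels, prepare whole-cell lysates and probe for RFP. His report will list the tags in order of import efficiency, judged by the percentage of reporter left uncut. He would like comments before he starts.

Treating uncut reporter as imported reporter is the natural approach, but it misses a large difference in this assay. PTS1 and ePTS1 look alike on blots across protease levels, even though ePTS1 gives about ten times the peroxisomal RFP enrichment when protease is high. Pex5p binding and enzyme sequestration both side with the images. Cutting may continue inside the organelle, or the blot may just lack sensitivity.

He should keep his strains, add a no-protease control and move the measurement to a confocal microscope. For live cells, he should calculate B, the mean RFP brightness of peroxisomes divided by that of the cytosol. Tags must be compared at one protease level, beginning with the highest. If he wants percentages, 100Bv/(Bv + 1 − v) estimates the share imported before cutting, with peroxisomes occupying a fraction v ≈ 0.0085 of the cell.

Any near ties need a protease-free assay. I recommend keeping one blot to verify cleavage and ordering the tags in the report by B.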